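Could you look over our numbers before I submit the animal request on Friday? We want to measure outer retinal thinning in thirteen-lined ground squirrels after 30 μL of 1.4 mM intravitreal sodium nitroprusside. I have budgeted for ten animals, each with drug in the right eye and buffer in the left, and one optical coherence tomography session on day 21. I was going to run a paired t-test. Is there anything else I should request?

Yes, request additional squirrels that will get buffer in both eyes, and a baseline session for every animal. At your dose, nitroprusside can damage the left retina too, so the paired difference could be small even when degeneration is substantial. The evidence is slim, but this plan will let you check it.

1. Randomize group assignment, balance age and season, and allow for nonresponders.
2. Take volume scans of both eyes before injection and on days 1, 3, 7, 14, and 21. Use day 14 onward for thinning, because the layers are distorted at first.
3. At several registered positions, work out each eye's loss as 1 − current thickness/starting thickness.
4. Report mean loss in drug-injected eyes minus mean loss in buffer-only squirrels, with each animal contributing one value.
5. Test the treated animals' left eyes against those controls as well. Have a masked reader score outer band disruption and lesion extent, and count affected eyes.

Do not subtract left-eye loss as background, because some of it may be the drug's doing.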